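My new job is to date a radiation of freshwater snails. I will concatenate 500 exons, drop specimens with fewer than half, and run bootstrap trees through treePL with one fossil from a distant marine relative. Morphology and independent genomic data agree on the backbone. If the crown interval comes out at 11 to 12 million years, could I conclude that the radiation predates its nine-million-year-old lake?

The usual worry with a radiation is a wrong tree, but this backbone has independent support. I am less comfortable that my error estimate would come entirely from reshuffling one prepared dataset. Holding an influential choice constant removes its effect from the error bars while leaving it in the answer. People who rank protein simulation models face this: reruns on one protein can favour a model convincingly, although differences between proteins may swamp its advantage.

My filtered alignment would be that one protein. The age depends on crown depth relative to the depth of the marine split, and handling the divergent outgroup or incomplete specimens differently could alter the ratio either way. A drop of about a quarter would erase my margin, and with it any story about lineages older than the lake.

So that interval would not be enough. Processing alone can move plant ages by more than this, with stable topologies and tight bootstraps. Whether it does in snails needs checking. I will align by nucleotide and by codon, apply completeness cutoffs of 15%, 50% and 80%, and give each matrix its own branch lengths, smoothing and bootstrap dates under the same fossil. Then I will vary the calibration age and clock model on the preferred, youngest and oldest versions. I will report the whole range, and say that the snails predate the lake only if its young end does.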